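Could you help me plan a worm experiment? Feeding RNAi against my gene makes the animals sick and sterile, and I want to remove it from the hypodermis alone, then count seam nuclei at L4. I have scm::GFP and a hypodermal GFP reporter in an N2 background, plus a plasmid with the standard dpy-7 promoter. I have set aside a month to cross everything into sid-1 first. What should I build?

Build an intron-spaced hairpin, and replace your promoter with dpy-7syn1, since the standard one is weakly active in dividing seam cells. Postpone the crosses. Systemic RNAi does not guarantee that a neighbor is silenced, and with this driver you should expect local knockdown in N2.

Aim the first construct at GFP. Using camera settings chosen on non-carrier siblings, look for hypodermal loss with undiminished scm::GFP. That control matters because the evidence is limited and reports of spread vary between labs. If it passes, substitute your gene. Bring in sid-1 only if the seam dims.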